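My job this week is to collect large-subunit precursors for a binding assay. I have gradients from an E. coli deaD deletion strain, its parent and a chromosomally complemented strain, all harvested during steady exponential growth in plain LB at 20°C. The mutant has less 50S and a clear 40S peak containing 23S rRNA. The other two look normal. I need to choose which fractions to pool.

I would hesitate over a 40S peak after a long, cold drug treatment, because even vancomycin can produce one, possibly by lysing cells. These cultures were growing steadily in plain LB, so there is no drug damage to exclude. DeaD is an established 50S assembly factor, and restoring its gene removes the peak. The usual precursor interpretation holds.

I will pool the central 40S fractions, leave out the edges that overlap 30S and 50S, exchange the sucrose for cold assay buffer, and proceed with the binding experiment.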